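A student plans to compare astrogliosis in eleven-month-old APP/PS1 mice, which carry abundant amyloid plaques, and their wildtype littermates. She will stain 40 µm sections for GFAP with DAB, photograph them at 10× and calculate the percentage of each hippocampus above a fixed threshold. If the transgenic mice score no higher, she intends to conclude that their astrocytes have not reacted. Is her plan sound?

The staining is suitable, but the conclusion would be unsafe. In plaque-rich mice, total hippocampal GFAP coverage can fall below wildtype while coverage by large clusters rises. A single percentage lets losses in one place conceal gains in another.

She should therefore measure each mask twice. After outlining the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, she applies one threshold to all the cohort's 8-bit images and records total coverage. She then removes objects below 1400 µm² with ImageJ's Analyze Particles and records what remains as clustered coverage. Each mouse contributes one value per measure and region.

Results differ between laboratories, and the total more often rises in APP/PS1 mice, so she must check both directions in her own tissue. That means staining the genotypes together, analysing them blind, and trying three nearby thresholds with cutoffs of 700, 1400 and 2800 µm².

A clear rise in the total suffices to detect gliosis. If the total is flat or lower while clustered coverage consistently rises, she should report both as evidence of focal astrogliosis.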